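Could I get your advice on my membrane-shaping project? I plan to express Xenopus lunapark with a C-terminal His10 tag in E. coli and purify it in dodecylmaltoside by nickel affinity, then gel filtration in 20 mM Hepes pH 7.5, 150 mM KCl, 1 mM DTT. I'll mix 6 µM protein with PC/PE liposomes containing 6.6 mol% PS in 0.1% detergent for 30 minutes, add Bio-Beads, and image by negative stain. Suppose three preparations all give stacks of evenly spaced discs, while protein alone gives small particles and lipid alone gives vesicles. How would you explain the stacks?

I'd read the stacks as something lunapark builds with lipid, most likely bicelle-like bilayer discs held together by contacts between its cytosolic domains.

As the Bio-Beads remove detergent, lipid alone closes into vesicles because exposed bilayer edges are unfavourable. Getting discs suggests that the protein stabilises those edges, plausibly through its transmembrane hairpin. The even spacing then suggests a protein bridge of defined length between neighbours. Your controls show that both components are needed, and three preparations make a one-off accident unlikely.

Could the His10 tag be the bridge? It would need either appreciable positive charge to grip PS or metal ions to link it to other tags. Histidine's side-chain pKa is around 6, so at pH 7.5 the whole tag carries roughly one positive charge at most. With only 6.6% PS and 150 mM KCl screening the attraction, that is very weak glue. Gel filtration should remove free nickel carried over from the affinity step, and you add neither metal ions nor nickel-chelating lipid. Without metal, the tags have little affinity for one another, so I don't think they explain regular stacks in this buffer.

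I'd go ahead with this construct and measure the disc diameters and repeat distance. The gap between discs will give you a rough idea of how far lunapark's cytosolic domains reach to meet their partners.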